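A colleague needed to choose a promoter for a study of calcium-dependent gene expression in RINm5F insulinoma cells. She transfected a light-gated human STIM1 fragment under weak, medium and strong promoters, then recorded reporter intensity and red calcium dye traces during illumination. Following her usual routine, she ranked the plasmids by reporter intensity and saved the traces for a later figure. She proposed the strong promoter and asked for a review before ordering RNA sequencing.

Plot each cell's calcium response against its reporter intensity before committing to a promoter. Use the saved traces from all three plasmids, retaining barely visible cells and flat traces. Take (F − F0)/F0 at a common time, initially 100 seconds, and assess the correlation two-sided.

Brightness alone cannot rank these plasmids. With only endogenous Orai available, extra actuator can reduce the calcium rise, so the strong promoter might make calcium-responsive genes appear insensitive to light. This is established in only one other β-cell line, which is why her own traces matter.

If responses decline, she should use a weaker promoter or place human Orai1 on the actuator's transcript. The matching channel should largely remove the dependence on expression. She should confirm that it rescues bright cells, although they need not outperform dim ones.

She should also compare baselines across brightness and look for nuclear NFAT in cells fixed in darkness. Leak would both shrink the normalized responses and compromise the unlit sequencing controls.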